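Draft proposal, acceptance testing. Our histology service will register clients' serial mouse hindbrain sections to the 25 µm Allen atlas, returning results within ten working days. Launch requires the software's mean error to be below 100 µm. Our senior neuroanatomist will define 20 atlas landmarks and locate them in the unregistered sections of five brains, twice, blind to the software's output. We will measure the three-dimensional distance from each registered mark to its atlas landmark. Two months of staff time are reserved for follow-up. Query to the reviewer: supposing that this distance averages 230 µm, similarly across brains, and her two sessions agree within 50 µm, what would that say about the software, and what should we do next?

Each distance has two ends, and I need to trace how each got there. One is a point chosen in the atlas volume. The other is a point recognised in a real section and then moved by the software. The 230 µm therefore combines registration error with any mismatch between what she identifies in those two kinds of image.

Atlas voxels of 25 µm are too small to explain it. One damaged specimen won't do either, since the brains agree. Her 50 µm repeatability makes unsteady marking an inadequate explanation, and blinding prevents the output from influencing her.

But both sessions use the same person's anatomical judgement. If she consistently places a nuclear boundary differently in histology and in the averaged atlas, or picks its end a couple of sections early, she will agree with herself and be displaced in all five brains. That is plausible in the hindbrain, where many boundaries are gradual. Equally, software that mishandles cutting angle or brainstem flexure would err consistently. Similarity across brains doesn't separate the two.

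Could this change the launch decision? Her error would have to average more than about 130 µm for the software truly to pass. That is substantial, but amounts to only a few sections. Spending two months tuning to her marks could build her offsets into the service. The service turns a stack around within ten working days, so there is ample time to run one more. Could I choose one whose correct answer I already know? A real brain won't do, whoever marks it, because another expert might misread the same gradual boundaries. But I can cut virtual sections from the atlas at our usual tilt and spacing, change their contrast, and distort them by recorded amounts.

Then both she and the software can be scored against the truth. If she misses by roughly 200 µm while the software stays well under 100, our acceptance test was probably measuring her. If the software misses badly, we have a real fault to work on. Nothing in the present figures tells me which to expect, and clean virtual sections will somewhat flatter the software.

I would report that the software may still meet its target, because consistent annotator error could dominate the 230 µm. Next I would have her and the unchanged software process the virtual stack, with the transforms hidden from her, and report her error, its error and their combined error separately.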